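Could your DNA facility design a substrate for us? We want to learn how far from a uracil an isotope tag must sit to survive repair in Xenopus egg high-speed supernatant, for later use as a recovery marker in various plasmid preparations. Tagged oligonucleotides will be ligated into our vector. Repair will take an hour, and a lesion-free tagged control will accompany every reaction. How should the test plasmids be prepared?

Your lesion-free control will reveal any nonspecific degradation, so stray nucleases needn't drive the design.

We would focus on transferring a boundary measured on freshly assembled material to material made in other ways. Enzymes may travel different distances on the same sequence when its physical state changes.

Freshly ligated DNA is relaxed, and in your extract it could make a tag just beyond a 2-nt patch seem safe, particularly in a GC-rich sequence. On supercoiled DNA, about two-thirds of patches run further, probably owing to differences in protein recruitment. You would then score erased tags as poor recovery.

We propose supplying matched lots, one treated with gyrase and ATP for three hours at 37°C and one mock-treated. Both will be phenol-extracted, precipitated and checked on a chloroquine gel. Test positions well beyond 7 nt in your intended sequence, and test the 5′ flank separately, since most products also lose a nucleotide or two upstream. Choose a position that survives in both lots.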